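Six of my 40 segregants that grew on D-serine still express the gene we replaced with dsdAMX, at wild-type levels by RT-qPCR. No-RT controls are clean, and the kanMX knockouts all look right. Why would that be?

My best bet is that those six don't carry dsdAMX and were false positives on the D-serine plates. Fully wild-type expression suggests an intact gene, and D-serine calls can be wrong much more often than G418 calls, even when the parents behave. A heavy inoculum can grow on carried-over nutrients, and ammonium or rich nitrogen sources reduce D-serine uptake through Gap1, letting sensitive cells escape if you're selecting for resistance.

The next possibility is that they carry both alleles, because they are mixed colonies, diploids or disomes. Mixtures and diploids are particularly likely if these came from random spores, although they would usually show somewhat reduced expression. Less likely, the parent has a second cassette or an extra copy of the gene. A misplaced cassette alone wouldn't explain why the other 34 lack expression.

To tell these apart, streak the six to single colonies on YPD and test two or three colonies each by PCR for a cassette junction, the inside of the cassette and the inside of the ORF, with both parents as controls. ORF alone means a false positive, and colonies that differ from one another mean a mixture. Junction and ORF together in a purified colony mean an extra copy, so check mating type, since a nonmater with both MAT products is probably diploid, while a normal mater suggests disomy or a duplication. Cassette and ORF without the junction point to a cassette elsewhere. If the ORF is absent, repeat the RNA prep from that colony and check that your qPCR primers lie within the deleted region and can't amplify a paralog.

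You can reassign clean false positives as wild type at that locus, but drop any with both alleles. Confirm the other 34 by PCR too, along with the segregants that didn't grow on D-serine, since a weakly growing carrier could have been scored as wild type.

For the next round, pin lightly onto fresh plates made with nitrogen base lacking ammonium sulfate and amino acids, and score while the sensitive parent is still blank. A second pinning from D-serine onto D-serine removes most carryover. Carryover may not be the whole cause, so keep typing this locus by PCR until the plates match it across your genotypes.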